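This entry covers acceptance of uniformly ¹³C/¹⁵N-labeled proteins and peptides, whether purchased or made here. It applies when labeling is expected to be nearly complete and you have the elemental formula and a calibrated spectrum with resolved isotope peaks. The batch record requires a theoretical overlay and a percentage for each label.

1. Simulate with emass or another direct centroid calculator. Merely editing abundances in MATLAB's isotopicdist can shift peaks beyond 5 ppm for peptides and 15 ppm for proteins, making software the largest source of mismatch.

2. Verify the masses yourself, because those magnitudes are not firmly established. At 100%, expect the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, with an error well under 1 ppm. At working enrichment, the mean should equal the total of the abundance-weighted atomic masses.

3. Match peaks within 1 ppm, because looser limits let carbon and nitrogen compensate for each other. If the spectrum is less accurate, establish one enrichment separately.

4. Search both abundances down to 0.1 percentage point, minimizing √mean[(simulated − observed)²]. Set both maxima to 100 and enter zero for unobserved peaks, so that misplaced predictions are penalized.

5. Accept a compact minimum below about 10 from strong signals. Weak peaks and grid-edge minima can mislead.

6. Record a range for overly broad or tailing envelopes, since the model assumes uniform labeling.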